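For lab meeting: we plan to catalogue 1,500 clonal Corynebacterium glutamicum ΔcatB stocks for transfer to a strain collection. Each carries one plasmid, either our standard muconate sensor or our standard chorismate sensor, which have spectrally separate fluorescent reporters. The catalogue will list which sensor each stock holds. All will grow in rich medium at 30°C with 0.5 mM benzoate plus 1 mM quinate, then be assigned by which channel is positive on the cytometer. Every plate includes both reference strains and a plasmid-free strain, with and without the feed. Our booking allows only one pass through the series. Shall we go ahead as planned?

The call we need from each well is simply which reporter it carries, so let's follow the feed and see whether anything could falsify that. Benzoate is converted through catechol to muconate, which accumulates without CatB. Quinate enters at dehydroquinate and dehydroshikimate, from which it can supply chorismate or drain through protocatechuate. That branch doesn't need CatB, so the deletion creates no second block.

Both compounds also affect aromatic metabolism and its regulation, so each might alter the response to the other, or even stimulate the other sensor. That would matter if we were measuring metabolites. Here each clone has one plasmid, and the reporters are spectrally separate. Whatever activates a sensor, it can only produce its own colour, and the assignment remains correct.

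Could we lose the signal instead? Rich medium might dampen induction, and benzoate and catechol can stress cells. However, 0.5 mM benzoate is a small dose for an organism that grows on considerably more, and C. glutamicum readily uses many carbon sources together. Both reference strains experience the same medium and mixed feed, so inadequate induction would be evident on the first plate. A stock that failed to grow or lost its plasmid would remain unassigned, without being mistaken for the other type.

A false positive would need fluorescence from somewhere else, such as medium components or oxidized aromatics. The fed plasmid-free strain shows us that background on every plate, while the references reveal any spillover. A little carryover between wells would contribute a minority of events, which wouldn't reverse the call for a clonal population.

Even with a single pass, we run little risk of mislabelling stocks, and the existing controls cover the plausible ways the assay could fail. We should go ahead as planned.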